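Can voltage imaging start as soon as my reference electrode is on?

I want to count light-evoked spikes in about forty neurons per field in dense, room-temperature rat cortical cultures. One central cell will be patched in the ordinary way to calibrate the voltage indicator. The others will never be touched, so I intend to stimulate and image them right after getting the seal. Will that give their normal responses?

Some will be firing too fast. In these cultures, approaching and indenting one neuron with a pressurized pipette mechanically starts a calcium plateau that spreads hundreds of micrometers, into about a third of its neighbors. Those untouched cells briefly have lower thresholds, and repetitive spikers fire faster when stimulated, however you read them out. Steady input resistance doesn't rule this out.

Evoked firing returns to about baseline with time. Release pressure, seal with weak suction and start a timer, resetting it if you patch a replacement. Begin stimulating and imaging at 10 minutes.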